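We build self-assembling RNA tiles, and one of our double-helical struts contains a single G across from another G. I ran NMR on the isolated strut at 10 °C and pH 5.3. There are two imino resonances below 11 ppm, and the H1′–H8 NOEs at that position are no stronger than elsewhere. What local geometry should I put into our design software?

Most people would first enter two anti guanines and give each imino a hydrogen bond. Neither choice follows from your spectra. The bases often interchange between syn–anti and anti–syn, broadening the syn NOE until it looks ordinary, and your cool, acidic conditions can keep an unbonded imino visible.

Start instead with an interchanging Hoogsteen pair. Connect the anti guanine's imino to its partner's O6 and its amino group to N7, leaving the syn imino free.

Then make a test strut with N1-methylguanosine on one side of the mismatch. The methyl is accommodated in syn and should lock that arrangement. Collect an aromatic carbon–proton spectrum, looking for C8 some 4 ppm downfield of helical anti values, and confirm that the H1′–H8 NOE approaches your cytosine H5–H6 peaks. Support comes from only a few short duplexes, so compare iminos too. The syn signal should go while everything else stays nearly put.

If that happens, enter each orientation separately, without narrowing the C1′–C1′ spacing as you would for a purine–pyrimidine Hoogsteen pair.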